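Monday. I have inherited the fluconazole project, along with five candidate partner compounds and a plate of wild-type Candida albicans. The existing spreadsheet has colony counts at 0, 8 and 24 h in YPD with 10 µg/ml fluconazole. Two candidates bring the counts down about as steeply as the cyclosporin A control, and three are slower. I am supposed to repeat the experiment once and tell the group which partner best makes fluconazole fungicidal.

Fitting slopes is tempting, but they cannot tell me what the survivors do next. Fluconazole plus cyclosporin can look excellent after one day and be proliferating after three. My two fast candidates could therefore end up far apart, and a slow one could win.

So my repeat must reach 72 h. I will start triplicates at 10⁵ CFU/ml, with untreated and single-drug controls, and plate washed cells daily on drug-free agar, however clear the flasks look. I need 100 µl undiluted for sparse survivors and plenty of dilutions for cultures that recover.

My score will be log₁₀(starting count) minus log₁₀(72 h count), with three logs counting as fungicidal. Anything under 10 CFU/ml shares first place, though I cannot call it sterile. I will also note whether each culture climbs from its minimum by more than the replicate scatter.

Cyclosporin stays as an early reference only. For lasting killing, I will include fluconazole plus 15 µg/ml brefeldin A. The evidence for that contrast is narrow, so those flasks will also check it under my conditions.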